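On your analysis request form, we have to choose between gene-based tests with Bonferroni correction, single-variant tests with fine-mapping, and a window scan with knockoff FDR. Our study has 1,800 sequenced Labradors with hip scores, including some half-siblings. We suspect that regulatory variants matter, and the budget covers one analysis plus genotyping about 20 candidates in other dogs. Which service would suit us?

I'd choose single-variant tests with fine-mapping. It covers noncoding sequence and gives you a ranked list of individual variants, which is what you need for genotyping. Breed history also means that many relevant alleles will be common enough in Labradors to test individually.

Gene-based tests would be better if you expected rare coding variants, but they usually miss most regulatory sequence. The window scan can pick up clusters of rare regulatory variants and would appeal in a larger, unrelated sample. Here, half-siblings and long stretches of linkage disequilibrium make valid, powerful knockoffs hard to build, and you would still have to choose variants within each window.

On the form, ask for a linear mixed model with a genomic relationship matrix, which lets you keep the half-siblings. Include sex, age at radiography, scoring scheme and a few principal components to capture working versus show lines. Keep hip score quantitative, transforming it if skewed, and test variants above about 1 to 2% frequency. Request SuSiE fine-mapping that accounts for relatedness, using your own dogs' genotypes over at least 1 Mb either side of each peak, with 95% credible sets and full summary statistics.

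Hip score is polygenic, so expect few significant peaks and credible sets that may hold dozens of variants. Since you have only one analysis, ask up front for the top ten regions to be fine-mapped even if they miss significance, and treat those as exploratory.

I'd spread the 20 assays over seven to ten regions, with two or three each so that one failed assay doesn't lose a region. Choose by fine-mapping probability, breaking ties with conservation and canine regulatory annotations. Replication will confirm a region, though it will rarely separate tightly linked variants.

Line up the follow-up dogs early, avoiding close relatives of the first set. A variant explaining 1% of the variance needs about 1,500 dogs for 80% power after correcting for 20 tests, so with fewer dogs, concentrate on fewer regions.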